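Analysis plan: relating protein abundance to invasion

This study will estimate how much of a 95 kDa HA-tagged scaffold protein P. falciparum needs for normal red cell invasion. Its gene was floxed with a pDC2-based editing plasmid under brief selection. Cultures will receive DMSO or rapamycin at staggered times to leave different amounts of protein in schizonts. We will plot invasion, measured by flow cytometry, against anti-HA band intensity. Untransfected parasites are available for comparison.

A curve drawn straight from these intensities could show invasion failing with half the scaffold remaining, when in fact none remains. The editing plasmid may supply persistent 3xHA-Cas9, detected at approximately 168 kDa and sometimes also at 95 kDa. That lower signal would inflate the estimated requirement, yet look specific against untransfected parasites. Band identity will therefore be settled before the staggered treatments begin.

**Construct review.** We will record the epitope tags on the plasmid. The extra control is unnecessary if Cas9 has no HA tag or has demonstrably been lost.

**Principal control.** A pilot blot will include a line edited elsewhere that expresses identical tagged Cas9 and no other HA fusion. We will replace this control if it lacks the 168 kDa band. It will run beside untransfected, DMSO-treated and rapamycin-treated schizonts of matched age, with excision established by PCR.

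**Acquisition.** Electrophoresis will be prolonged to resolve differences of a few kilodaltons, and membranes will be imaged whole.

**Assignment.** A band will qualify as scaffold only if neither control has it and it vanishes following excision. Rapamycin-insensitive bands also found in the Cas9 control will be classed as probably Cas9-derived and excluded.

**Supporting checks.** Evidence that the lower band is a Cas9 fragment is indirect, and persistence rates, including in clones, are unknown. We will test our line by plasmid PCR and anti-Cas9 blotting. A negative antibody result at 95 kDa will not by itself exclude a fragment.

**Contingency.** Overlap is likely at this target size. If it occurs, we will move to a verified Cas9-free clone, a scaffold-specific antibody or a different tag. Merged bands will not enter the analysis.

**Final estimate.** Remaining protein will be calculated as the loading-normalised scaffold signal in each treated culture divided by that in its DMSO partner. Only these values will be plotted against invasion.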